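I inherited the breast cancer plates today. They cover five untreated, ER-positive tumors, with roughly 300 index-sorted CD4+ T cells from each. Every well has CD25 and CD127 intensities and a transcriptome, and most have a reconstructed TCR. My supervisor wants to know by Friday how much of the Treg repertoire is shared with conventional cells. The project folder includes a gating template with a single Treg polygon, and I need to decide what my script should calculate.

Ordinarily I would compare the polygon with everything outside it, but that would count CD25+CD127+ cells as conventional. Their reputation as memory or activated conventional cells comes from blood. Inside a breast tumor they can look like activated Tregs, and a clone spanning those two Treg-like groups would be scored as crossing lineages. I could even create overlap in a patient whose Tregs share nothing with CD25-negative cells.

So my first job is to assign three labels from the index files: CD25-negative at any CD127 level, CD25+CD127-low, and CD25+CD127+. I will keep the double-positive wells because they might represent an intermediate, and I will tentatively call them Treg-like.

That expectation has only a small evidence base, so I need to check it tumor by tumor. Do FOXP3, CCR8, LAYN, CTLA4 and TNFRSF18 place them beside the Tregs and apart from the CD25-negative cells? Is IL7R present but reduced? Strong CD40LG, TCF7 and ANXA1 with no Treg program would change my mind. I should also look inside the polygon for FOXP3-poor cells rich in CXCL13, PDCD1 and IFNG, which I cannot confidently call regulatory.

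Then the script can calculate three Morisita–Horn values per patient, one for each pair. With clone frequencies a and b, each value is 2Σab / (Σa² + Σb²). It should also list clones present under all three labels and sum the Treg frequencies of clones shared with each other group. I will run a pooled version only to see how far the answer moves.

Before trusting any match, I will pull the purity records, because 1–3% contamination could put a large clone into the wrong group once or twice. On Friday I can say where the sharing lies, although these plates cannot tell me whether the cells suppress or in which direction they might convert.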